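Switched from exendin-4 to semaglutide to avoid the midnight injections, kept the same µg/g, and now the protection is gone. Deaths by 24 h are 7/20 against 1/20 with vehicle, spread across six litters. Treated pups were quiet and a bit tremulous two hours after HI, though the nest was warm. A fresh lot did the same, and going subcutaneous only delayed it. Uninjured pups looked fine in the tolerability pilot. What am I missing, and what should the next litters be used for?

My best bet is hypoglycaemia from too much semaglutide on top of HI, worsening the injury and masking protection. Albumin binding makes it last far longer than exendin-4, so the same µg/g isn't an equivalent dose. Glucose can fall within 30 minutes and stay low for a day, and going subcutaneous only delays the fall. GLP-1 agonists rarely cause hypoglycaemia in adults, but HI drains a pup's glycogen and the drug suppresses feeding, which could explain your clean pilot.

Pause the efficacy study, review the deaths with your vet, and use the next litters to separate these causes:

- Low glucose would show on tail pricks before dosing and at 30 minutes, 2 hours and 24 hours. Below about 2.6 mmol/L, give 10 µl/g of warmed 5% glucose subcutaneously and recheck in 20 minutes. Prompt recovery largely confirms it, but watch for relapse.
- Poor intake and dehydration would show as weight loss by 12 to 24 hours, and call for fluids and a lower dose. Trust weight over milk bands, since slowed gastric emptying can keep the stomach looking full.
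- Seizures or worse injury become likelier if tremor persists with normal glucose. Video the pups, take their own temperatures rather than the nest's, and collect brains early.

I'd split three or four litters, all given HI, between vehicle, your working exendin-4 regimen, and two lower semaglutide doses. In P10 mice, start with 0.1 and 0.25 µg/g, or a fifth and half of your dose if that's less. Give one intraperitoneal dose, which acts on the brain sooner, with 2 mg/g oral glucose, repeated as readings require. Return pups promptly to the dam, and agree rescue criteria and overnight checks beforehand. Normal glucose at these doses won't exclude hypoglycaemia at the old one, but if the pups thrive you have a usable dose. Skip further lots and routes.

Then retest protection at a dose with normal glucose and no excess deaths, matching glucose support across arms because glucose itself affects HI injury. With 35% dying, your current histology can't tell you whether semaglutide protects. To show that hypoglycaemia masked protection, you'd need vehicle and the old and new doses, each with and without routine glucose.

If a tolerated dose fails while exendin-4 works, check timing, power and brain cAMP at 30 minutes before blaming penetration. Failing that, return to exendin-4 and test a schedule that avoids midnight.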